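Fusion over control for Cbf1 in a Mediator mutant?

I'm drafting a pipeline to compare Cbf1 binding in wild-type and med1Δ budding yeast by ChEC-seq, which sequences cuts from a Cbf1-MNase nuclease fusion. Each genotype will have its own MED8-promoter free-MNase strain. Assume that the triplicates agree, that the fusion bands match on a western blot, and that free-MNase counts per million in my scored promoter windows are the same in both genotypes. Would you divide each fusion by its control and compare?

Best answer: Yes, that is what I would do.

Division becomes misleading when a mutation moves the denominator without moving the fusion's signal to match. The example to remember is med16Δ in budding yeast, where free MNase made from the MED8 promoter yields higher signal than in wild type. Mutant binding can then look poorer than it is, and you would want a second score, comparing upstream with gene-end signal inside each library, to corroborate any change.

Your assumptions exclude that problem. The control is the same across genotypes in exactly the windows being scored, so it cannot create a difference between them. Your matching bands also mean that you are comparing similar amounts of Cbf1-MNase.

So put all libraries in counts per million, average the triplicates, and sum the signal in each promoter window. Take log2(Cbf1-MNase/free MNase) with the control from the same genotype, and compare wild type with med1Δ over your predefined targets using a Wilcoxon rank-sum test. Write the pipeline that way and run it.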